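A yeast geneticist naturally assumes that a mutant growing happily on calcofluor has regained no wall chitin, since the dye inhibits chitin-rich cells. Yet a moderate dose on rich medium misses partial recovery. Buffered synthetic medium exposes it, while extra dye can give false positives.

Neuroscientists meet something similar when a diluted driver vector switches on a fluorescent label. The hippocampal recipe can leave infected cerebellar Purkinje cells dark, probably for want of driver. In both fields, conditions adequate for strong responders conceal weak ones.

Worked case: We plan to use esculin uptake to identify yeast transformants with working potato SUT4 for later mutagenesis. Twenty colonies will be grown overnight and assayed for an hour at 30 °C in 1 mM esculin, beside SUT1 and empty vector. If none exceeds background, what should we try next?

This screen also inherits its cutoff from a strong responder, so capable candidates may all fall beneath it. Low-affinity SUT4 corresponds to the Purkinje cell and esculin to the driver. Recloning could waste twenty good colonies.

Functional SUT4 can look exactly like empty vector at 1 mM, probably because substrate seldom binds. This is not universally observed, so check by retesting the same colonies and empty vector at 8 mM, pH 5. Here, unlike with calcofluor, the dose is what to change, but false signals still need excluding. Keep colonies whose uptake exceeds background and falls with 20 mM sucrose, but barely with sorbitol.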